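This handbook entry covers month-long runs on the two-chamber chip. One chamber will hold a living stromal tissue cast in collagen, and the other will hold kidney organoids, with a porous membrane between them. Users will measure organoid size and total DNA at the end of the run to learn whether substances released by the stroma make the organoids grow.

Size and DNA readings include every cell on an organoid, wherever it came from. In side-by-side standing inserts, nematode larvae can become coated with cells and matrix during weeks beside a collagen-based skin model. Results are mixed across labs, and the effect is not established for chips, so verify separation on your own device.

1. Give only the stromal cells a stable genetic label, so that they remain identifiable all month.
2. Run organoids opposite that tissue and, on separate chips, opposite cell-free gel. The latter show how organoids look without a source of labelled cells.
3. Handle all chips identically for the entire month, since a short pilot could miss later arrivals.
4. Image for the label before extracting DNA. Marked cells on co-cultured organoids mean separation failed, so growth cannot simply be credited to secretions or to the organoids' own cells.
5. If cells cross, first try filtered stromal medium on separately housed organoids and look for the same growth. This excludes stromal cells, but loses two-way signalling and perhaps unstable factors.
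6. Log every unchecked run as a co-culture effect with contact not excluded.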